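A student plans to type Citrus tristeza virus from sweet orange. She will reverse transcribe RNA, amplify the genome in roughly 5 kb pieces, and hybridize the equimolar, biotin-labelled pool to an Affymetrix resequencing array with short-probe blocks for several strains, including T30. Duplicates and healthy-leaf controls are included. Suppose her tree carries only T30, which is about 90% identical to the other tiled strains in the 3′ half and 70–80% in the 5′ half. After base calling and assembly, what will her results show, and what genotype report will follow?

A resequencing array reads each base with a set of probes, about 25 nucleotides long, that differ only at the central position. A call requires one probe to clearly outshine its alternatives, and additional mismatches sharply weaken binding.

Could T30 bind the other strains' blocks well enough to mimic a mixed infection? At 70–80% identity, a probe faces roughly five to eight mismatches, so the 5′ halves of those blocks will give almost no calls. At 90%, it faces two or three on average, so conserved patches in the 3′ halves will hybridize. However, the bases read there come from T30 itself and will assemble with the T30 sequence. A second genotype would have to produce sustained runs of its own distinctive bases, which these patches cannot supply.

She will therefore see strong, nearly continuous calls across the amplified T30 genome, patchy and mainly 3′ calls in other blocks, and a single T30 consensus. Duplicates should agree, and healthy leaves should yield no viral assembly. Her report will be a single infection with genotype T30.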